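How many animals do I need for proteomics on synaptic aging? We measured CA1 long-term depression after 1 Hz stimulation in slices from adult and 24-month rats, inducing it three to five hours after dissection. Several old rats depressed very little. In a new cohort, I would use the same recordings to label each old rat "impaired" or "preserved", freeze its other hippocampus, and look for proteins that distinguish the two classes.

Most people would split the old rats at a cutoff and run a power calculation. Here, that could give you a well-powered comparison of unreliable labels. Slices acquire the ability to express this depression over several hours, and old ones are slower. A rat tested at three hours might be called impaired although its slices would respond well at six. Giving every rat the same early slot still mixes speed with capacity.

Fix the classification first:

1. Record the dissection time, and freeze the other hippocampus promptly.
2. Maintain slices at 28–30°C, and record at 25–28°C, keeping the calcium/magnesium ratio over 1.5.
3. Induce 5–7 hours after dissection, spreading times evenly across ages.
4. Score each slice as 100 × (1 − post/baseline slope), taking "post" at 30–40 minutes, then average by rat.

Only one laboratory's data support that interval, so run a time course beforehand to establish that neither age is still gaining. Base your sample size on the variation remaining there. Keep early scores as a separate measure, because waiting might conceal a deficit that matters in life.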